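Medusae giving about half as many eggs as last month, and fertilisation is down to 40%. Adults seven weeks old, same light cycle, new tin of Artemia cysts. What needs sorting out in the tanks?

Feeding is my first suspect, given the new cysts, followed by age and water quality.

- Compare the hatch with another batch. Feed rinsed, shell-free nauplii twice daily and check that stomachs turn orange. Egg numbers should improve within a week if food was limiting.
- Seven-week-old Clytia may be passing their peak. Start young medusae of both sexes now, as they need two to three weeks to mature.
- Change half the water, clear debris and check for ammonia. Aim for 18 to 20°C and your usual salinity, typically 37‰.

For fertilisation, check that you still have enough males with full gonads, and mix gametes within an hour of spawning. If it stays low, split one batch of eggs between old and young males to see which sex needs replacing.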